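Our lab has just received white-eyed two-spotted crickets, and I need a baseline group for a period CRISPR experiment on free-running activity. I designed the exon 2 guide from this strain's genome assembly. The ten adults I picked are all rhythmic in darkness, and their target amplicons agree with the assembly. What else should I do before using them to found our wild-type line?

Count their exon 2 copies. This strain can harbor a large period deletion whose homozygotes behave like knockouts, although how widespread it is remains unknown. Sequencing reads only a carrier's good chromosome, normal rhythms cannot exclude a recessive allele, and the assembly describes other individuals.

Use locally validated qPCR to compare exon 2 with a single-copy autosomal locus in each adult. Accept ratios around 1, reject those around 0.5, and start the line from single pairs. If any cricket repeatedly amplifies only the reference, suspect that both copies are missing.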